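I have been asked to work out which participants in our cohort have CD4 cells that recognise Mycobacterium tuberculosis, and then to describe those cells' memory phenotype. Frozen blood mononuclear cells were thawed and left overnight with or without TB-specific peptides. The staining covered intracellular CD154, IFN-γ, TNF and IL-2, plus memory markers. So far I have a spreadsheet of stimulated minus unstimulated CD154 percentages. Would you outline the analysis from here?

Go back to the event counts and base your responder calls on cytokines. Net CD154 can be positive in a large share of people who are negative by interferon-gamma release assay (IGRA), and it may fail to rise when they convert. Its background is often high, and subtracting it removes neither sampling noise nor non-specific activation during stimulation. The cytokines tend to be scarce before conversion and to increase clearly afterwards.

1. Plot the raw unstimulated frequency of every marker to see how much background each carries.
2. Build one gate for CD4 cells expressing IFN-γ, TNF or IL-2. CD154 is informative on these cells, but cells bearing it alone belong in a separate table.
3. Export cytokine-positive and total CD4 counts for each participant's two wells.
4. Compare the wells with the Bayesian mixture model MIMOSA. Failing that, run a one-sided Fisher's exact test per participant and adjust by Benjamini–Hochberg.
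5. Declare a response only when the false discovery rate is no more than 0.01 and the stimulated frequency is at least threefold the unstimulated one. For example, 0.02% rising to 0.10% meets the fold requirement, whereas 0.20% rising to 0.28% does not, although the gain is identical.
6. Describe memory phenotypes in responders only, since those proportions have no background correction.
7. Put IGRA-positive and IGRA-negative donors from your population through the same protocol, with samples spanning conversion if possible. Confirm that your readout distinguishes them. Unstimulated wells cannot do this job, and mycobacterial lysate cannot confirm infection because it cross-reacts with BCG and environmental mycobacteria.

Expect this strict rule to miss weak responses, perhaps a quarter to a third of recent converters. Include CD154 in the last step as well, because the evidence about it is slim and laboratories disagree. Real IFN-γ-independent responses may occur in heavily exposed people, so describe CD154-only cells as being of unconfirmed specificity.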